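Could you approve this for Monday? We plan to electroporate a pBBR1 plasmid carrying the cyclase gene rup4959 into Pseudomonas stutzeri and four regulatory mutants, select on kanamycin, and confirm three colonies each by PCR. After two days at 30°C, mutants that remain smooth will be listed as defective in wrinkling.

Your checks show that pieces of the construct are present, whereas your conclusion needs it to work. A rearranged plasmid can keep its marker and primer sites while losing its activity.

In P. putida, such rearrangement has been reported for pBBR1 with rup4959 after electroporation, but not after conjugation. Why and how often are unknown, and your species may differ. If it behaves similarly, though, innocent regulators will end up on your list.

I would therefore change Monday's job to a triparental mating. Combine 0.75 mL each of recipient, donor and pRK600 helper, wash, and incubate on a filter overnight at 30°C. Select on plates that support none of the parents, and score at least 50 exconjugants per strain. Before listing a smooth mutant, sequence its whole plasmid, cure it, reintroduce the original by mating and score 50 more. Then confirm by complementation.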